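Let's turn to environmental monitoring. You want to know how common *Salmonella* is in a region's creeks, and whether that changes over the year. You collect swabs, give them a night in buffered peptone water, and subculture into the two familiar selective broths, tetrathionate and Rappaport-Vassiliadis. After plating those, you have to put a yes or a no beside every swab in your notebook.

Plate the overnight peptone culture directly on XLT-4 too, on the day you subculture. Both broths can lose *Salmonella* that this plate will grow, so their agreement doesn't justify a no. Their recovery can also drop for months, which you might mistake for seasonality. Read the plate after 24 and 48 hours at 37°C. Write yes for a confirmed isolate from any route, and "not detected" only when all are negative. The evidence is still limited, so track each month what share of your own positives both broths missed.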